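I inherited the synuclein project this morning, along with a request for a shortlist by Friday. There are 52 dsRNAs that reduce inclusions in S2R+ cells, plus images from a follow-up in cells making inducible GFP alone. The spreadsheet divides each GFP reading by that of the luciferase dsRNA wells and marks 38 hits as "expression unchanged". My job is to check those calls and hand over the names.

Those calls really mean "same as luciferase dsRNA". Flies lack luciferase, but one accidental match to a fly transcript could still dim GFP, and then my 38 could be equally dimmed. I can't tell from ratios that all share that denominator.

I need untreated wells and an unrelated control dsRNA alongside it, with identical induction and independent repeats, read as intensity per cell. If the three agree closely, I'll sign off. If luciferase alone falls short, I'll swap it out and repeat both assays. Meanwhile, I'm relabeling the column "matches luciferase, neutrality untested".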